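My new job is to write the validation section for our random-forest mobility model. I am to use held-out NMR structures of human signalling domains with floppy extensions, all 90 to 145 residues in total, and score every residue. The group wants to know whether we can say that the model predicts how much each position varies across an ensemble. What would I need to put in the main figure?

My first thought is a histogram of correlations, but a trivial score would look respectable there too. Ordering residues as coil > strand > helix does well enough that DISOPRED3, IUPred and PROFbval have no significant lead over it. Perhaps that comes from spotting loops, or perhaps from calling tails coil.

So the figure needs paired points. I'll turn PSIPRED's helix, strand and coil into 1, 2 and 3. My observed profile will be residue RMSD averaged across sliding 10-residue windows, each aligned on its own. Every protein gets one Spearman coefficient for the forest and one for the rule. The caption gets the median paired gap, its confidence interval and the Wilcoxon signed-rank result.

I'll also partial out predicted disorder and distance from the ends, as it isn't settled which check is more informative. A guide line at 0.7 will show a realistic best median, though single proteins can pass it.

If we're clearly ahead, I'll write "ranks ensemble spread better", without saying why. If we aren't, I'll claim no edge, and gather more proteins should the interval be broad.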